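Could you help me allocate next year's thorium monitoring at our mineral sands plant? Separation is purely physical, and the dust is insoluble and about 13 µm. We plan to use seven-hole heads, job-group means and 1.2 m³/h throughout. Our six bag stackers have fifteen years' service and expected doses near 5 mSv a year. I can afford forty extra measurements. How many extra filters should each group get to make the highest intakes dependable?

People often ask first whether the decay chain is in equilibrium, but without chemical processing that is a reasonable assumption.

I would look instead at spending the whole budget on more of one indirect measurement. Replication shrinks random scatter, while leaving untouched whatever separates the proxy from the real quantity. Your heads can miss half or more of dust this coarse, stacking demands more air than you allow, and one stacker may inhale twice as much as another. Forty more filters could give you a narrow confidence interval around too low an intake.

The stackers' estimates need testing against urine or lung measurements. In your industry, those can point to intakes three to four times the air figures. Sampling errors probably contribute, but the evidence comes from older, dustier conditions, so you need your own comparison.

Provided that predicted excretion clears detection limits and dietary background, I would spend eighteen measurements on three 24-hour urines per stacker, by ICP-MS, since one sample is uncertain by a factor of about 1.6. Spend ten on unexposed controls. Convert the net results with ICRP Type S models and compare them with air estimates for the full fifteen years. Use the remaining twelve for individual sampling of the stackers, with a head validated at 13 µm and 1.7 m³/h for heavy work.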